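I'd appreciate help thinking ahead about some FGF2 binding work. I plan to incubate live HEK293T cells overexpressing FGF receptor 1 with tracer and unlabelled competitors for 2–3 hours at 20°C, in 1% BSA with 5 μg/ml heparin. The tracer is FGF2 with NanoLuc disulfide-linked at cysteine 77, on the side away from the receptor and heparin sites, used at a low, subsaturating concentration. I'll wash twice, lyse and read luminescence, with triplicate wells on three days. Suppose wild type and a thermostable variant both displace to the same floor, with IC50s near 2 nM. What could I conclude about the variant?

Let's ask what could make two different affinities look alike. Both proteins compete against the same subsaturating tracer, so any effect of the label cancels, and each IC50 should sit near its inhibition constant.

We could be titrating receptors, which would push tight binders towards the same IC50. That needs receptor at nanomolar concentration in the well. As a rough estimate, 50,000 cells with 100,000 sites each in 100 μl give 0.08 nM, so we have ample room at ordinary plating densities.

We might also worry that wild type decays during incubation, hiding a weaker affinity in the variant. A twofold shift would need about half of it lost. FGF2 is fragile at 37°C, but a few hours at 20°C with heparin and BSA should cost little. That heparin also suppresses binding to cell-surface heparan sulfate, so the displaceable signal should mainly reflect the overexpressed receptor.

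We can therefore conclude that the variant competes for the same sites and retains about wild-type apparent affinity for FGF receptor 1 in the presence of heparin, within the precision of the fitted IC50 ratio. The stabilizing changes have not measurably harmed binding. Signalling potency and persistence at 37°C would need their own measurements.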